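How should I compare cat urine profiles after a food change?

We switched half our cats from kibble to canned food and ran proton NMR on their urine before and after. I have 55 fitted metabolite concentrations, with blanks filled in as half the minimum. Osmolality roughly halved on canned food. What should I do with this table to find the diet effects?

Best answer: First confirm that each metabolite is still quantifiable in your wateriest samples and that its raw concentration follows osmolality. Inspect those spectra, then plot concentration against osmolality on log axes, overall and within each diet and visit. Divide by osmolality only for measurable compounds with slopes near one, allowing for uncertainty since there is no established threshold. Set unreliable ones aside and examine flat ones undivided. Also undo your filled blanks and treat them as censored. When osmolality halves, division doubles any constant or noise floor, and canned food gets the credit.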